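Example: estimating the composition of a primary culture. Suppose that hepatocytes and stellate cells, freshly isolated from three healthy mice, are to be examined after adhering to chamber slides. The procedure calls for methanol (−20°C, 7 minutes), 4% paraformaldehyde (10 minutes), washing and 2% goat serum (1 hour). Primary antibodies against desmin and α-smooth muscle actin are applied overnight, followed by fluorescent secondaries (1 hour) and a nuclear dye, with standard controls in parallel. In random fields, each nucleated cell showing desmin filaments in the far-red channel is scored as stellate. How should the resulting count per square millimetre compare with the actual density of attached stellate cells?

The count should be close to the actual density of attached stellate cells. Most mouse stellate cells contain desmin whether or not they are activated, while hepatocytes do not. Fresh cells from healthy mice should show little α-smooth muscle actin, but the score does not depend on it.

One might worry about autofluorescence, since stellate cells store fluorescent vitamin A, and hepatocytes and debris also glow. To inflate the count, however, this would have to appear in the far-red channel as filaments within a nucleated cell. Vitamin A is excited by ultraviolet light, emits blue-green light and is largely extracted by methanol. Hepatocyte fluorescence is much weaker in the far red and looks diffuse or granular, and debris lacks both an intact nucleus and a filament network. Controls without primary antibody will show whatever faint background remains.

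Autofluorescence should therefore add almost no false cells. Desmin-positive cells per square millimetre give a good estimate of attached stellate cell density, subject to field-to-field sampling and a small shortfall from weakly stained cells.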